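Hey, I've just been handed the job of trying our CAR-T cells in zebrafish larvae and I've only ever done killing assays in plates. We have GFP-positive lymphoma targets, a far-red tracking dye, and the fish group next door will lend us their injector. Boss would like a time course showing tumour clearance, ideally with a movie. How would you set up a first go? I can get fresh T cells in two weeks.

I'd inject 2 dpf casper larvae through the duct of Cuvier with 100 to 300 targets, then far-red-labelled CAR-T cells two hours later, aiming for roughly 3:1 effectors to targets. Hold them at 35 °C.

Compare tumour alone, donor-matched untransduced T cells and CAR-T, with 20 to 30 larvae each, housed individually. Image the tail before adding T cells and at 4, 24 and 48 hours, normalizing GFP to each fish's baseline.

For the movie, mount a few in 0.8% low-melt agarose with tricaine and image every five minutes overnight on a heated confocal.

Spend your fortnight practising injections and confirming that targets persist alone. If they don't, or double injections prove difficult, co-inject into the perivitelline space. Run a plate assay alongside to confirm the dyed cells still kill.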